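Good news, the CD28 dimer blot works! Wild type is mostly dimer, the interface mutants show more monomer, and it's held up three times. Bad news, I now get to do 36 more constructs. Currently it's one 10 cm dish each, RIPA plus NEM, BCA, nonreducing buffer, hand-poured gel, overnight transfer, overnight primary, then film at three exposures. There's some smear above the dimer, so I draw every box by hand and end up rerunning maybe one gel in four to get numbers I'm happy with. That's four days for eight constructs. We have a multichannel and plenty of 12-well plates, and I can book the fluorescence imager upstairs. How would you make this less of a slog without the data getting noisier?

I'd move to 12-well plates and fluorescence, which should cut each round to two days from harvest and give you a wider linear range than film.

Scale transfections down about 15-fold. Lyse in 80 to 100 µL RIPA with fresh 20 mM NEM, clear, and transfer to PCR strips for the multichannel. Skip routine BCA and load equal volumes, since your readout is a within-lane ratio. Use 26-well precast gradient gels if you can, or batch-pour, then a rapid or one-hour wet transfer to low-fluorescence PVDF, overnight primary and a near-infrared secondary.

Run three independent transfections, with shuffled positions and wild type plus a known mutant on every gel. That's two gels per replicate. Run reduced aliquots too, since expression differences can shift dimerization.

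Use fixed boxes for monomer, dimer and smear, with one background rule. Report dimer over monomer plus dimer, and the smear's share separately, since it may flag misfolding or hide aggregated monomer. Set rerun criteria beforehand, such as saturation, weak signal or failed transfer, because rerunning until the numbers look right introduces bias. If smear crowds the dimer, try PNGase F without DTT. Failing that, titrate 0 to 1% β-mercaptoethanol in the sample buffer on one wild-type lysate, in spaced lanes. A little reductant can clear smear but may break CD28's exposed disulfide, so adopt it only if the dimer is undiminished, keeping concentration, heating and time in buffer identical throughout.

First, check that wild type and two known mutants reproduce your results, including a dilution series for linearity. If signal is weak, use 6-well plates.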